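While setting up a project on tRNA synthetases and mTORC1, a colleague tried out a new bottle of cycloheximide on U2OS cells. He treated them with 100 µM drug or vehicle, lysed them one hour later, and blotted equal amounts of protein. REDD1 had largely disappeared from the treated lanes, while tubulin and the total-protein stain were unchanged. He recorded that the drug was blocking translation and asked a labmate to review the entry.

His reading is sound. REDD1 becomes unreliable when it is used to vouch for translation after days of synthetase depletion. Production and degradation have then had time to adapt, and a normal band can accompany a severe defect, making direct labeling necessary.

These cells were treated for just one hour. A short-lived protein should disappear when its production suddenly stops, while stable tubulin should persist. That is an adequate qualitative check of an acute block. The reviewer can approve the entry, and he can start using the bottle.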